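Dear student,

A genetic driver line is meant to light up chosen fly neurons so that their shapes can be traced. Yet a line can apparently stunt the branches it reveals, possibly through toxicity. Examining more brains only repeats the error, so anatomists need an independent label. Whatever marks a growing cell may also shape it. That brings me to your project.

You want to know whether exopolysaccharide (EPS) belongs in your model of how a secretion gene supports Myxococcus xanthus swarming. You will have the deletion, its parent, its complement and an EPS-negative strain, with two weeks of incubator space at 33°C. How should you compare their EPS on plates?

Any plate stain will be present while your cells multiply, just as the driver is present while neurons grow. The customary choice, Congo red at 20–30 µg/mL, can inhibit mutants with faulty envelopes, which yours may have. A thin, pale spot would be your shortened branch, and you might build the model around an EPS shortage that doesn't exist. Your complement offers no protection, since it recovers dye resistance too.

Unlike the anatomist, you can easily count the casualties. Plate tenfold dilutions in triplicate with and without Congo red, and see whether the mutant's plating efficiency falls below the parent's. Then get your independent labels from separate 0.5% agar plates containing calcofluor white at 50 µg/mL or trypan blue at 20 µg/mL. After five days, confirm similar growth and a poorly stained negative control. Put reduced EPS in the model only if both stains support it.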